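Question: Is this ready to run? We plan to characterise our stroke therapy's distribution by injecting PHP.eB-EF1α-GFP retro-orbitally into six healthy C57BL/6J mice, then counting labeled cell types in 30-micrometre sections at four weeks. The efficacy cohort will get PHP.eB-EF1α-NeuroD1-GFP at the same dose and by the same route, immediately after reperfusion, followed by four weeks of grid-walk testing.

Best answer: People usually ask whether the mouse strain supports PHP.eB entry, but C57BL/6J does, so that is fine. My concern is that your map will be made with neither the disease nor the active ingredient present. Anything delivered across a living barrier may end up expressed in different cells if that barrier changes, and both of your omissions are capable of changing it.

For this capsid the barrier is brain endothelium. With plain GFP, it accounts for a few percent of labeled cells in healthy mice at one week, and about half after stroke. With NeuroD1 aboard, it drops to around 1% by then, following an early phase of endothelial and astrocytic expression. Nobody knows why, and the numbers are provisional. Your healthy map might happen to resemble the late therapeutic pattern, but you would miss that early phase and could credit any benefit to neurons alone. Simply moving the GFP pilot into stroke mice would mislead you the other way, by greatly overstating vascular expression.

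So it isn't ready. Matching capsid and promoter is not enough, and you need to map NeuroD1-GFP itself in stroke mice, dosed exactly like the efficacy cohort. Keep healthy and injured GFP groups for comparison. Take brains on days 3, 7 and 28, and stain for GFP and NeuroD1 alongside CD31, NeuN, GFAP, Iba1 and Olig2. Count core, peri-infarct and contralateral tissue separately, giving densities as well as percentages, since a smaller infarct changes what you sample.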